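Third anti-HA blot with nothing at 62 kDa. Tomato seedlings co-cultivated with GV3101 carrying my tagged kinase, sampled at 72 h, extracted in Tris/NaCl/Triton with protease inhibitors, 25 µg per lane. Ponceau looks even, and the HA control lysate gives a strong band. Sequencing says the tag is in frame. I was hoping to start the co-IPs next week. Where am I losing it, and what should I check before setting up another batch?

Most likely you are making too little protein to see, because transient transformation of tomato seedlings is patchy. Your controls largely clear the transfer and antibody.

Before another batch, grind any leftover tissue directly into hot SDS sample buffer and run it beside the Triton supernatant and pellet. A band in the pellet means you are spinning the kinase out, so try 1% Triton with 0.5% deoxycholate, checking that interactions survive. A band only in the direct extract suggests degradation during extraction, so work faster and colder, with DTT and PVPP. Also try an anti-HA pulldown from 1 to 2 mg of protein, which can reveal what 25 µg cannot.

Meanwhile, infiltrate Nicotiana benthamiana with the same strain plus p19 and blot at 48 hours. A band there clears the construct and points to tomato delivery or turnover. In that case, vacuum-infiltrate with 200 µM acetosyringone, include an intron-GUS control and harvest cotyledons at 36, 48 and 72 hours. If both hosts are blank, check transcript, then try 50 µM MG132 for the last four to six hours, or a kinase-dead version if tissue is dying.

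Hold the tomato co-IPs until you see a band. N. benthamiana is your best chance of starting next week.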